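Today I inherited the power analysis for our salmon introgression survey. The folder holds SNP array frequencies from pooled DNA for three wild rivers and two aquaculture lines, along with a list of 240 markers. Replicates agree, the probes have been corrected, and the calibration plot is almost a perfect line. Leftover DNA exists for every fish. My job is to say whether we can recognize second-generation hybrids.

Ordinarily I would hold out some pools and simulate from those, but they would share any bias in the pooled measurement. Scatter alone raises Fst, and rare alleles read as zero could raise it further. That tidy calibration plot rules out neither, so my simulated hybrids could be too easy to classify.

First I need some fish typed singly as well as pooled, ideally outside the calibration set. Holding the comparison population constant, I'll calculate both versions of Fst, overall and for the panel. There is too little evidence to borrow a correction factor.

Next I'll move fixed values to 0.025 and 0.975, unless the missed alleles suggest another margin. Both wild and farm stocks need shifting. For each frequency f, I'll keep the first Beta(kf, k(1 − f)) draw that narrows the gap to the other parent. I'll try k = 200 and go lower if panel Fst drops by less than the measured inflation.

I'll label these as cautious simulation inputs only. Selection bias still needs its own run with populations that never influenced the marker list.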